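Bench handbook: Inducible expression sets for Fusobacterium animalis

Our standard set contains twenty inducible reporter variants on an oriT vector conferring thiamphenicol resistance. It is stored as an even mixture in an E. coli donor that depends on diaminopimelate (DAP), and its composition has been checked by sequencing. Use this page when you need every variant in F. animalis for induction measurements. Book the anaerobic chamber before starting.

The customary small mating with heat-shocked recipients will probably miss variants. Baseline transfer is just 10^-8 to 10^-7 per recipient, and 42°C is unlikely to improve it. Ethanol can raise it roughly fourfold.

1. Budget k × ln(20k) independent transconjugants for 95% confidence of full recovery. Twenty variants need 120, meaning 1.2 to 12 billion untreated recipients, plus extra for siblings.
2. Grow the donor for about 9 hours and the recipient anaerobically for about 6. Harvest at 3,500 × g for 5 minutes and wash to remove antibiotics.
3. Suspend only the recipient in 12% (vol/vol) ethanol for 15 minutes to improve transfer. Wash again to protect the donor.
4. Combine and pellet at 1,500 × g for 5 minutes to promote contact.
5. Mate anaerobically for 18 to 20 hours at 37°C on Columbia agar with hemin, menadione and 300 µM DAP, which sustains the donor.
6. Select anaerobically on DAP-free agar with 5 µg/mL thiamphenicol, then genotype to confirm coverage.
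7. Compare survival and total colonies against replicate untreated portions, because this dose has little validation across strains.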